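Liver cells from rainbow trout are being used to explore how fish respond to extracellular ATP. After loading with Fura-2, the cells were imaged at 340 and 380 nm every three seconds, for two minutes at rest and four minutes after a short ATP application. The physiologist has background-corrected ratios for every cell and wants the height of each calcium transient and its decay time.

Suppose each signal loses a fixed fraction of its brightness per second. The fractions need not be equal, so the ratio carries a factor exp(−bt), with b being the 340 nm fading rate minus the 380 nm rate. For a resting ratio r and a response s(t),

R(t) = [r + s(t)]·exp(−bt).

Ordinary baseline subtraction leaves

R(t) − r = s(t)·exp(−bt) + r·[exp(−bt) − 1].

The last term grows while the response shrinks, so it particularly distorts the tail. Positive b shortens the apparent recovery, and negative b lengthens it.

To isolate b, we need frames where s is zero. Only those before ATP qualify, since calcium is often still raised when recording stops. Provided they show no spontaneous activity, fit their field average to D(t) = a·exp(−bt), leaving the sign free.

Extend D over all six minutes and multiply each trace by D(0)/D(t). Subtracting its corrected resting mean now yields s(t). Read the peak A at time tp, fit the decline to A·exp[−(t − tp)/τ] for the decay time τ, and inspect the residuals.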